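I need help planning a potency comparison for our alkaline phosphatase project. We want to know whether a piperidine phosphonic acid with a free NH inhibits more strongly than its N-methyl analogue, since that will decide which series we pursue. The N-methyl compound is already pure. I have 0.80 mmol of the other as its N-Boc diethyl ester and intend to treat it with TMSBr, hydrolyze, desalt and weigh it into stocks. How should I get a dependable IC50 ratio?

Your ratio depends first on whether the NH sample really is the NH compound. TMSBr turns the ester ethyl groups into ethyl bromide, which can attack the deprotected nitrogen at room temperature even if you add no base. Desalting will probably leave the resulting tertiary amine in your stock, blurring the very difference you want to measure.

Run the deprotection with both 3-mercaptopropyl silica and triethylamine present to intercept the ethyl bromide. The evidence for this is limited, so rehearse on 0.10 mmol. Use 0.40 mmol of bound thiol and 0.40 mmol of triethylamine in dry acetonitrile under nitrogen, then add 0.80 mmol of TMSBr over ice. Stir at room temperature until LC-MS shows completion. Filter, concentrate, hydrolyze for an hour in aqueous methanol, and wash the silica with that solvent too.

Remove the triethylammonium salts, then confirm that there is no impurity at plus 28 mass units and no N-ethyl methylene near 3.2 ppm. Once the material passes, standardize both stocks by quantitative NMR, run replicate dilution series on the same plates, and report the IC50 ratio with its confidence interval.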